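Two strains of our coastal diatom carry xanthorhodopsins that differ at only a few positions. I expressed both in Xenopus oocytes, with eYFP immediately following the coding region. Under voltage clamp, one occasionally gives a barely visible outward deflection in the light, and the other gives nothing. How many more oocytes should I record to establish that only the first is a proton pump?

The usual approach is to add replicates of the same fusions, but that repeats any defect in their construction. Direct C-terminal eYFP can suppress or eliminate pumping, and small epitopes can too. With poor surface delivery, equally capable pumps may also fall on opposite sides of your detection limit.

For each variant, test both an untagged copy and a redesigned fusion before calling it inactive. The redesign runs from rat gastric H+/K+-ATPase β-subunit residues 1–105 through the first ten Coccomyxa rhodopsin residues to your protein, stripped of any predicted targeting peptide. Next comes the crucial Kir2.1 Golgi trafficking signal, followed by eYFP and the Kir2.1 ER export signal.

Use shared oocyte batches, including your present fusions and an established pump. Inject roughly 30 ng of cRNA, hold at 16°C with 1 µM all-trans-retinal for two to three days, and illuminate at −120 to +30 mV.

This remedy has a narrow evidence base, so see whether it helps your variants. Persistent silence calls for an independent assay without a tag.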